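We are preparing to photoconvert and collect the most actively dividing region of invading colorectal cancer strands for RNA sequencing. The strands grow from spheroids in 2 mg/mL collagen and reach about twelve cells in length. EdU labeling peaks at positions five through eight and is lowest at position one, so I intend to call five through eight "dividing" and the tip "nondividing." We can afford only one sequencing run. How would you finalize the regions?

Choose the regions from separate maps of S, G2, and mitosis, paying closest attention to G2/S. Neighbor exchange in 3D strands can favor forward movement during G2. Cells may replicate at position five and divide farther ahead, and your "nondividing" tip could have the highest division rate. Findings vary among groups, so establish this in your line before sequencing.

1. At each position, record the fractions positive for EdU, Ki-67, and phospho-histone H3, which give S, cycling, and M. For G2, require cytoplasmic cyclin B1 with phospho-histone H3 absent. Skip two-color FUCCI, since rearward S and forward G2 can add up to an even signal.

2. Divide G2 by S, and M by Ki-67. Neither quotient should depend on position if cells keep their places and phase timing is uniform. Increases toward position one suggest drift, even where resting leaders hold down the raw numbers. Shortlist regions by raw mitotic fraction.

3. Sort G2 by age using pulses of 15, 60, and 120 minutes, each fixed at once. EdU-negative G2 cells finished replication before the pulse and should be shifted forward. The youngest positive ones should sit near your EdU peak, though misclassified late S cells can contribute.

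4. Validate the shortlist by time-lapse, dividing the number of divisions at each position by the cell-hours observed there. This separates frequent mitosis from lengthy mitosis. Synchronize about a hundred tracks on division, since single tracks are mostly noise, and average signed velocity with the moving tip as reference. Drift should emerge only in G2.

5. Test whether that motion explains the shift by solving ∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit for each phase fraction ρ at distance x from the tip. Get diffusivity and velocity from tracking, with an added negative velocity for G2. Derive transitions from phase lengths, double cells at mitosis, and fit cycle entry along the strand to S. Compare the resulting mitoses with your map.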